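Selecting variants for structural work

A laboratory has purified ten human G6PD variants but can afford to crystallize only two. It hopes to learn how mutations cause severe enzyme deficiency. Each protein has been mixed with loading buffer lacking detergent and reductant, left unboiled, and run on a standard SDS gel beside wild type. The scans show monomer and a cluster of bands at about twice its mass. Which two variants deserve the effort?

Under these conditions, functional G6PD runs as roughly 70% monomer, while severe variants with impaired structural NADP+ binding persist as a slow, dysfunctional dimer. Picking the lanes with the least dimer would therefore pass over the proteins of greatest interest.

The essential step is to split the cluster near 116 kDa. Measure its top, middle and bottom bands individually, along with the monomer, and express each background-corrected signal as a share of their sum. Use identically incubated proteins in three or more independent runs, and test against wild type by one-way ANOVA with Dunnett's test. Shortlist variants whose top share rises as their monomer falls. More top dimer suggests a worse defect, although evidence for that ordering is thin.

Before setting crystal trays, confirm low activity, look for missing tetramer by size-exclusion chromatography, and make sure the shift vanishes in fully denatured samples. The connection between slow migration and structural distortion remains an inference. Because reports from other groups are mixed, first check that the defective mutant K403Q shows the pattern locally.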